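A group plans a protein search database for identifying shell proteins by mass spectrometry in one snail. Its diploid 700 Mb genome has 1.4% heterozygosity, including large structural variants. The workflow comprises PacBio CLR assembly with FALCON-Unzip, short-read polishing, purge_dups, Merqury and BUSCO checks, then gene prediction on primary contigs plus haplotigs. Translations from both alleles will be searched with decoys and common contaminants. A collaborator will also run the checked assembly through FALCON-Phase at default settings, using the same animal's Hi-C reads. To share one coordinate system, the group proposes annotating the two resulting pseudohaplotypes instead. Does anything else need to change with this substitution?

For a search database, what counts is whether each allele's coding sequence appears somewhere. Long-range phase matters little, because most tryptic peptides are short and will match whichever haplotype they are assigned to. Homozygous regions appearing in both pseudohaplotypes are also manageable, since identical translations collapse through ordinary deduplication or protein grouping. Residual CLR indels can disrupt gene models, but polishing already addresses them, and the Hi-C reads come from the same animal, so they introduce no conflicting genotype.

The substitution does assume that two pseudohaplotypes contain the same sequence as primary contigs plus haplotigs, merely rearranged. That depends on the haplotig. FALCON-Phase aligns haplotigs to their primary contigs to define phase blocks, then builds its outputs from those blocks and the intervening primary sequence. A haplotig that places cleanly is carried through. One that aligns poorly, places ambiguously or nests within another can be left out, and both outputs may then carry only the primary version of that region.

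In this snail, those omissions would probably not be random. Large structural variants make placement harder, and sequences reassigned by purge_dups may overlap existing haplotigs or lack the expected link to a primary contig. Shell proteins are often repetitive and can belong to variable gene families, so some of the alleles you most want are at risk. Their distinctive peptides would simply go unmatched. I cannot tell how much would be lost, but the Merqury and BUSCO results describe the assembly before this step, and even a fresh BUSCO score could look excellent with an alternative allele missing.

Annotate the pseudohaplotypes, but make one addition. Align the checked haplotigs back to both outputs and identify any whose sequence is not retained essentially intact in either. If there are none, proceed with the substitution alone. Otherwise, predict genes on those haplotigs as supplementary contigs and add their distinct translations before generating decoys. The group then keeps its shared reference without giving up alleles that the original plan would have searched.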